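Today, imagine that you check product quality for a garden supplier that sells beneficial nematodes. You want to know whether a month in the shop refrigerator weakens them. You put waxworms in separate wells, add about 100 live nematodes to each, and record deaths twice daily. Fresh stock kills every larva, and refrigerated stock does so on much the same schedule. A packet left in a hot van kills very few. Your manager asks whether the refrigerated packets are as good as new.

You cannot tell yet. If a handful of nematodes can kill a waxworm, then a hundred could lose much of their vigor and still finish the job. You may object that the assay caught the overheated packet. It did, and that tells you it can catch a ruined product. A modest decline could go unseen however often you repeated the test.

So here is the thing to remember. Take your fresh stock down in threefold steps, to roughly thirty, ten and three, until some larvae live. Let those survivors tell you what a low dose is. Choose the dose that kills about 90–95%, add a second dose three times higher, and run every stock at both, side by side, with more than fifty larvae per group. Those targets rest on limited evidence from other organisms, so trust your own titration.

Will such small doses be noisy? Yes, and you can calculate how noisy. If you pipette an average of m nematodes, the coefficient of variation is one over the square root of m, and the fraction of wells receiving none is exp(−m). At ten, variation is 32%, yet almost every well gets some. At three, one well in twenty gets none, which could account for your survivors.

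Count live nematodes in sample drops from each stock, because a slightly thin suspension will pass for a weak one. Then keep watching for several days beyond the usual killing time, since deaths will come later. At each dose, compare stored with fresh stock by log-rank test, and report both time to death and final survival. Repeat with independent packets.

If stored stock lags at both doses, suspect a substantial loss. If it lags only at the lower one, suspect a smaller loss. Had many larvae already survived fresh stock, dilution would probably have added little, and none of this establishes performance in garden soil. Today, you can tell your manager only that you detected no difference at a hundred nematodes per larva.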